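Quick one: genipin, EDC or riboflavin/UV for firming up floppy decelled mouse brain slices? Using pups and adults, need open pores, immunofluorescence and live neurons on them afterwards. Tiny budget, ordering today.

Order EDC, plus NHS and MES buffer. It's cheap, largely preserves pores and adds little fluorescence. Genipin fluoresces strongly in red and far-red, while riboflavin/UV stiffens less evenly and needs a calibrated lamp.

For decelled slices, start with 10 mM EDC and 4 mM NHS in 50 mM MES, pH 5.5, for two hours at room temperature, with slices lying flat. Try 5 and 20 mM too, scaling the NHS and testing pups and adults separately, and keep the lowest dose you can handle.

Newborn matrix can collapse as cells leave, so also try crosslinking fresh pup slices before decellularizing (5 mM EDC alone, 0.1 M MES, pH 4.7, 5 minutes). That's unproven in brain, so check pores and cell removal.

Wash in several sterile PBS changes over 24 hours, coat with laminin and soak in medium before seeding neurons. Check your antibodies against an uncrosslinked slice, since epitopes can be masked. Store EDC dry at -20°C, warm it before opening and dissolve it just before use.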